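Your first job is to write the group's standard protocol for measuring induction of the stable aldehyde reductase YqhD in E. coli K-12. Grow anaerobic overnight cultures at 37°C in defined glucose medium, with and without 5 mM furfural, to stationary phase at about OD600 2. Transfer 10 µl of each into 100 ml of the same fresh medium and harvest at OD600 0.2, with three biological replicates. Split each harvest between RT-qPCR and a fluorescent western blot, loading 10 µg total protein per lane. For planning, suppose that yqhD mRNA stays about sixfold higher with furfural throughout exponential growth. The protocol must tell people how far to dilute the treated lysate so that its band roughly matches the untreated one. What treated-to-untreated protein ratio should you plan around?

The obvious figure is sixfold, but a stable protein remembers its history, so I need to consider the inoculum. Ten microlitres into 100 ml is a 10,000-fold dilution, starting the culture at OD600 0.0002. Reaching 0.2 takes a thousandfold increase, or about ten doublings. Overnight material is then only about 0.1% of the biomass, so carryover should be negligible and YqhD has ample time to reach its steady level.

The cells can reduce furfural, which might let induction fade. However, my planning assumption is that the mRNA stays sixfold higher throughout exponential growth, so I can drop that.

The treated cells may also grow more slowly. A stable protein is removed mainly by dilution, which tempts me to multiply six by the ratio of doubling times. But that would assume unchanged translation per message while growth slows, and I am loading equal total protein. Bulk protein is also mostly stable and is diluted at the same rate as YqhD. At steady state, YqhD's share of total protein therefore equals its share of protein synthesis, and growth rate cancels. Harvesting both cultures at the same low density also keeps them in the same growth phase, even if they get there hours apart.

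What remains is whether sixfold by RT-qPCR means a sixfold share of translation. A shifting reference transcript or selective translational control could break that link, but nothing here points to either or gives me a direction for a correction.

I am fairly confident in planning around a treated-to-untreated ratio of six. The protocol will say to equalise the lysates for total protein, then dilute one part treated lysate with five parts sample buffer for the matching lane. That puts about 1.7 µg of treated protein beside 10 µg of untreated.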